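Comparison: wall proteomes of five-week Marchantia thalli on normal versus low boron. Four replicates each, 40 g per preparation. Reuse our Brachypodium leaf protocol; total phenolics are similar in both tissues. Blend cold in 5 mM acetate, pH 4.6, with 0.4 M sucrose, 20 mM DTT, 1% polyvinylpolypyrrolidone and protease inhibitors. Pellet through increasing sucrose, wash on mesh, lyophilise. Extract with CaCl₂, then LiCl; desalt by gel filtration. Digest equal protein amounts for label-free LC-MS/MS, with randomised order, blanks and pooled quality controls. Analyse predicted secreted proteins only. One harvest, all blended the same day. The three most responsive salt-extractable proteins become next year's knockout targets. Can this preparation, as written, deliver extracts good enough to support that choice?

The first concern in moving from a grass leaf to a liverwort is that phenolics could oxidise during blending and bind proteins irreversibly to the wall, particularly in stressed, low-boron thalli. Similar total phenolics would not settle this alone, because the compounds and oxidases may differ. So I need to ask how much protection the buffer offers if the liverwort oxidises more readily. Its only reductant is DTT, whose reactive thiolate is very scarce more than four pH units below its pKa. Polyvinylpolypyrrolidone and washing deal with soluble phenolics, but wall-bound phenolics and oxidases travel with the very fraction being collected. Anything that becomes attached to protein will also pass through gel filtration with it.

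Chemistry alone cannot tell me whether these weaknesses matter here. Limited experimental evidence from Marchantia indicates that older thalli brown severely even with DTT, that the dark products survive desalting, and that adding the acid-tolerant reductant TCEP at the outset leaves extracts only light brown. Weak DTT activity is a likely explanation, though unproven.

I would not base a year of knockouts on the preparation as written, because unequal damage could pass for a boron response and there is no second harvest. Supplement the existing blending buffer with 10 mM TCEP and bring it back to pH 4.6 before adding tissue. First blend a few spare mature thalli with and without TCEP, including low-boron material, and compare extract colour and gel bands. Process the eight main samples once the supplemented version gives pale extracts with sharp bands.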